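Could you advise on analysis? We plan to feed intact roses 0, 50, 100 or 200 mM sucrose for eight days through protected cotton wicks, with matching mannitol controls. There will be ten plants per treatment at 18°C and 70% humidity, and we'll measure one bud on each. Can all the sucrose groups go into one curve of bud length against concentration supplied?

A single curve assumes that the delivery path works across the whole series. With a fibrous path, the strongest solutions may leave solute behind, probably as water evaporates, and falsely flatten the top of the curve. In rose, sugar crystallizes on wicks from 300 mM upward, even under protection. Those doses need feeding through a cut leaf rachis, whose different wound requires a separate analysis.

Your series ends at 200 mM, however, where wicks do deliver sucrose to rose stems at your temperature and humidity, and over your time span. Every group can therefore share the same route and the same wound. Use the wicks as planned, treat each plant as one replicate, and fit one sucrose curve for comparison with the mannitol series.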